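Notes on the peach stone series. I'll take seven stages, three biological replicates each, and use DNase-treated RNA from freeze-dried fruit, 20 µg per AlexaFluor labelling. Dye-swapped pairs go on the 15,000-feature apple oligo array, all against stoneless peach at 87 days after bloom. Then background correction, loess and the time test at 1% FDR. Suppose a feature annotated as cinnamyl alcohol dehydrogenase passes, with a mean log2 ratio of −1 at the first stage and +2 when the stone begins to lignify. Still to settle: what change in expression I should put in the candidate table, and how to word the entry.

Both ratios share the same stoneless reference, so it cancels when I compare stages. The transcript starts at half the reference level and reaches four times that level, a difference of 3 log2 units, or eightfold.

If this entry later proved wrong despite clean dye swaps and agreeing replicates, where would I look? I would go back to the hybridisation, because none of those checks tells me which peach transcript binds the apple oligo. Mismatches could weaken binding, but both channels contain peach material, so the loss of affinity should largely cancel. A probe that missed its target altogether would give noise around zero, which would hardly pass the time test. Weak binding over residual background would more likely compress the rise than invent it.

Binding to the wrong transcript is harder to exclude. For the entry to be seriously misleading, an unrelated, developmentally regulated transcript would have to supply much of the signal. That seems unlikely, since apple and peach are close relatives with well-conserved coding sequences, and a rise in this enzyme fits the onset of lignification. Contributions from related cinnamyl alcohol dehydrogenase (CAD) genes are more plausible. They would leave the family-level observation intact, but I shouldn't name a particular peach gene without aligning the oligo to peach sequences and running gene-specific qPCR.

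I'll therefore enter an approximately eightfold increase, worded as: "Putative CAD transcript(s), detected with an apple probe: about 8-fold higher at the onset of lignification than at the first stage (log2 difference +3; ratios of −1 and +2 against stoneless fruit at 87 days after bloom; time effect significant at 1% FDR)." The fourfold figure describes only the comparison with the stoneless reference.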